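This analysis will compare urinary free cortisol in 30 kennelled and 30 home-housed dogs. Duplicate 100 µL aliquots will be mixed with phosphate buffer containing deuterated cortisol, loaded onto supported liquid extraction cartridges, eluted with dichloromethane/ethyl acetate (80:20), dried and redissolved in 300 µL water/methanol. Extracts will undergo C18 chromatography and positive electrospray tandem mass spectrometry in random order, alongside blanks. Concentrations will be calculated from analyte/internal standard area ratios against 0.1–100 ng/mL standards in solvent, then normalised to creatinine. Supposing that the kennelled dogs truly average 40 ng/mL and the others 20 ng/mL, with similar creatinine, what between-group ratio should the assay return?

The assay measures cortisol relative to a known amount of deuterated cortisol added before extraction. The two compounds behave almost identically on the cartridge, elute from the column at nearly the same time and ionise alike. Losses during extraction, drying or injection therefore reduce both peaks in proportion and leave their area ratio unchanged.

Because the standards are in solvent, we should consider whether urine components surviving extraction could suppress or enhance ionisation in the samples. They may well alter the raw signal, but the internal standard experiences the same change. If a sample loses 40% of its cortisol signal, it also loses about 40% of its deuterated signal, and the calculated concentration is the same. To distort the comparison, an interference would have to affect the two nearly coincident peaks differently, and do so more in one housing group. That is unlikely after an extraction that leaves most salts and polar material behind, particularly with similarly concentrated urine in both groups. Solvent calibration is adequate for this comparison, and random injection order keeps instrument drift from favouring either group.

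Both expected concentrations sit comfortably within the calibration range. Taking 100 µL of urine to a final 300 µL gives at most about 13 and 7 ng/mL in the extracts, and this common dilution is accounted for when results are expressed per millilitre of urine. Duplicates will be averaged to give one value per dog.

The assay should thus return means near 40 ng/mL for kennelled dogs and 20 ng/mL for home-housed dogs. With similar creatinine, normalisation preserves that relationship. We expect a kennelled-to-home ratio of about 2.0, to be reported with a confidence interval and read as a real twofold difference in urinary free cortisol.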